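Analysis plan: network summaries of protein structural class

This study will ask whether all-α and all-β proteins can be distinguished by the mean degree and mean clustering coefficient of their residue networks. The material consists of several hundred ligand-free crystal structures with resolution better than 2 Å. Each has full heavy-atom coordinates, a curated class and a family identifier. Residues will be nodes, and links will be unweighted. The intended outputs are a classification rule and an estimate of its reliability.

Rationale. The definition of a link is expected to dominate the outcome. Conventional Cα thresholds of 7–8.5 Å produce triangles in both classes, so relying on one could wrongly discredit the measures. Separation is anticipated near 5.5 Å, plausibly from triangles within helical turns, and should break down by 5.0 Å as networks approach the bare backbone.

Partition. Entire families will be allocated to training or evaluation before any tuning.

Primary networks. Cα thresholds will run from 5.0 to 8.5 Å, at 0.1 Å intervals up to 6.0 Å and 0.25 Å intervals thereafter. Links between sequence neighbours will be retained.

Measures. For N residues and E links, mean degree will be 2E/N. Mean clustering will be 2t/[d(d−1)] averaged across residues, with d denoting degree and t the links among neighbours. Residues with fewer than two neighbours will contribute zero.

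Model. A logistic regression on both measures will be fitted per threshold. Only training data will inform the choice of threshold, since involving evaluation data would inflate accuracy.

Secondary networks. Indiscriminate heavy-atom contacts are not expected to separate the classes, but chemically selected links should do so over a broader range. These will comprise:

- Residues adjacent in the chain.
- Hydrogen-bond donor–acceptor pairs, in main or side chains, within 3.8 Å.
- Hydrophobic residues with side-chain carbons within 5.0 Å.
- Oppositely charged residues with side-chain nitrogen and oxygen within 6.0 Å.
- Disulfide sulfurs within 2.2 Å.

The hydrogen-bond limit will be varied first, across 3.2–5.0 Å, because the hydrophobic limit has little influence. Measures and modelling will be unchanged.

Reporting. We will give evaluation accuracy for each class and the span of successful thresholds. Any statement of overlap will name the thresholds concerned. No claim will extend to mixed folds, which overlap both classes, or to ligand-bound or lower-resolution structures.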